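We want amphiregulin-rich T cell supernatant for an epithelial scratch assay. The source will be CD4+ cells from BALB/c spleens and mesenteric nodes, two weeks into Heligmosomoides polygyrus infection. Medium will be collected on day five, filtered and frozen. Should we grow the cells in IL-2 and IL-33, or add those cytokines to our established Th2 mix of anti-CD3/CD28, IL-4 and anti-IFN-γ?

The second option assumes that a signal for making a cell type and a signal for maturing it will add together. When the starting cells are already past the first stage, that assumption needs evidence. Repeating the earlier instruction may produce cells of the right lineage that lack the function you want.

Infection will already have made your Th2 cells, and amphiregulin goes with the later, tissue-resident-like state that IL-33 promotes. As it happens, anti-CD3/CD28 opposes that state, although the reason is unknown. Standard polarization gives GATA3+ cells with almost no ST2 or amphiregulin, and even with IL-33 added, ST2+ cells are both rarer and fewer than without the antibodies. You would risk collecting weak supernatant and deciding that Th2 products do little for wound closure.

Take the first option. Put total CD4+ cells into uncoated plates at 0.5 million/mL in complete RPMI, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 from day zero. You need neither IL-4 nor anti-IFN-γ. If cell yield is limiting, TSLP helps only when paired with IL-25, at 25 ng/mL each. Measure amphiregulin in the day-five supernatant, and give your control scratches cell-free medium containing the same added cytokines.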